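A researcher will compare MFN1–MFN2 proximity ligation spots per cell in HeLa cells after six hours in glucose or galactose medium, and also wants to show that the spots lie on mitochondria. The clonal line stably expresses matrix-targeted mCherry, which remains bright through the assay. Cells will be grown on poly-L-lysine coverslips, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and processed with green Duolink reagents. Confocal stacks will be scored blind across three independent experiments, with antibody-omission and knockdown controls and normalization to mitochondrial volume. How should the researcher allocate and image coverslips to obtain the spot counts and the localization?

Counting and localization need separate coverslips only if one measurement damages or obscures the other. The deciding issue is thus whether the mitochondrial marker and the ligation signal can be read faithfully in the same cell.

Spectrally, they can. Green Duolink products are excited at 488 nm and mCherry at 561 nm, and sequential acquisition separates them well. Red fluorescent proteins can produce a little green emission from incompletely matured chromophores, and mitochondria contribute flavin autofluorescence, but both should be faint beside amplified spots. The antibody-omission coverslips carry the same reporter and will expose any such background.

Galactose pushes HeLa cells towards respiration and may change membrane potential and network shape. That could distort a mask made with a potential-sensitive dye. Matrix mCherry, however, is already imported, turns over slowly relative to six hours, and is stated to stay bright through processing. It should outline the organelles in either medium, while the planned volume normalization accounts for differences in mitochondrial content.

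The marker does sit in the matrix, whereas the mitofusins occupy the outer membrane, and antibodies plus amplified DNA add further displacement. Genuine spots may consequently flank the red tubules. The offset is around or below confocal resolution, so a small fixed margin accommodates it. Chance overlap is more of a consideration in the crowded perinuclear region, but flat HeLa cells have well-separated peripheral tubules where association is readily judged from the same stacks.

The researcher should therefore use one set of coverslips for both results, with glucose, galactose and their planned controls processed together in each of the three experiments. Fields should be chosen in the red channel and recorded as sequential green and red stacks through whole cells, using a high-aperture objective, steps of about 0.3 µm and constant settings. Each cell then yields its spot count, mitochondrial volume and fraction of spots on or beside mitochondria, summarized by experiment. There is little doubt that this will serve, with no additional staining or parallel localization series.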